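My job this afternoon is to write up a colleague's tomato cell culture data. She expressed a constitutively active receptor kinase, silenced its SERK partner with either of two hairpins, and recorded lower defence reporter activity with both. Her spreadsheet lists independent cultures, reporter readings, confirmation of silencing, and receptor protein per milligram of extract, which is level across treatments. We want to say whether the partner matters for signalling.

Could these cells simply have less receptor? That would worry me if removing the partner had pulled receptor levels down, as BAK1 silencing can with SOBIR1. I would then need dominant-negative variants and phosphorylation per unit of receptor. But her protein column is flat, so I can take the knockdown at face value.

I'll express each reporter reading relative to its matched control, estimate the reduction and its confidence interval across cultures, and show both hairpins alongside receptor abundance. If the reduction holds, I'll write that full signalling requires the partner.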